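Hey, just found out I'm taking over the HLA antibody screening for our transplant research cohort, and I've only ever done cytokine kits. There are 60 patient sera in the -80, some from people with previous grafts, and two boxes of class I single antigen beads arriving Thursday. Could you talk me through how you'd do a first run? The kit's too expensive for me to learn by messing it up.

I'd start with just the controls and about six sera, including a known positive and someone unsensitized.

1. Before Thursday, get the kit insert, software, lot file, negative control serum and PE anti-IgG, and check your reader is compatible. Rehearse washes with spare beads.
2. Spin the thawed sera at about 10,000 g for 10 minutes. Add EDTA to around 10 mM, because complement can mask the strongest antibodies.
3. Follow the insert's volumes. Typically it's 30 minutes with serum, washes, 30 minutes with conjugate and more washes, all protected from light.
4. Check bead counts and control beads against kit limits. High background calls for adsorption and a repeat.
5. Treat 1,000 to 1,500 MFI as a provisional cutoff, and have an HLA lab review the patterns against patient and donor typing, since denatured antigen gives false positives.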